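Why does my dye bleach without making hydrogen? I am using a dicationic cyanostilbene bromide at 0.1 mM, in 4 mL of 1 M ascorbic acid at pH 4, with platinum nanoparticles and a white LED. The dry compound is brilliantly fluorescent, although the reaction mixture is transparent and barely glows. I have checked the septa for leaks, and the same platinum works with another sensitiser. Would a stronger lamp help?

Try sodium iodide before buying a lamp. A bright powder and a dim, transparent mixture suggest that your dye is dissolved and needs to aggregate to work. A molar donor sounds salty enough to force that, but ascorbate can hold these cations in solution, and bromide is poor at assembling them. Iodide and hexafluorophosphate bind into the aggregates much more effectively.

Add iodide stepwise to dye in your actual ascorbic acid mixture until the fluorescence quantum yield reaches a plateau, then look for particles under a microscope. A reasonable first attempt is 100 µL of 1 M sodium iodide in a final 4 mL, added after the platinum. That gives 25 mM. The amount is borrowed from one dye family, so trust your own titration and redo it if you change media. Fear of poisoning the platinum is no reason to skip this.

Mix quickly, purge and illuminate. Avoid annealing, because the larger crystals can be about an order of magnitude less active.

For confirmation, substitute water for the salt in a second vial. Also filter a used suspension and check that activity follows the solid.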